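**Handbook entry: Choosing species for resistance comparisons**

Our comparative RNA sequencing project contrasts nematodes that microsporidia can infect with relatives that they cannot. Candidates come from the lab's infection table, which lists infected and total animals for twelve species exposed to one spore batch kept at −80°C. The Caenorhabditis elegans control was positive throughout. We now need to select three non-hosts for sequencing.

Retest every proposed non-host with freshly purified, never-frozen spores before sequencing it.

1. Purify from live cultures and dose candidates and controls equally that day. Stored spores can fail in marginal hosts while still infecting C. elegans, so the table's controls cannot validate its negatives.
2. Reclassify newly infected candidates as weakly susceptible, because they would put hosts on both sides of your comparison.
3. Check the storage effect, since evidence for it is sparse. Test one preparation before and after freezer storage on its poorest host, at matching doses.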